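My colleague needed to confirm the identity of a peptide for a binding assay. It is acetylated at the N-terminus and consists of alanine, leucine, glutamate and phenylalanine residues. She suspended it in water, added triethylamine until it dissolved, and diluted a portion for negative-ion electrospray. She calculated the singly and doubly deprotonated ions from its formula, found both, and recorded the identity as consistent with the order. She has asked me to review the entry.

Accept the assignment and keep the preparation as it is. Her calculation from the unmodified formula is appropriate for this peptide.

The reason to pause over triethylamine is that it can contain acetaldehyde, even straight from a new bottle or after distillation. That aldehyde condenses with free peptide amines, giving an extra species 26.016 Da heavier. With a free N-terminus, I would ask her to look for that species and to suppress it by treating the base with n-propylamine before adding peptide.

Her peptide has an acetylated N-terminus, however, and none of its residues has a side-chain amine. It therefore has no amino group with which to form the Schiff base. Scavenging the aldehyde or adding that modification to the assignment would serve no purpose.

She should finish with the ordinary checks. For neutral monoisotopic mass M, including the acetyl group, the ions should lie at M − 1.0073 and (M − 2.0146)/2. She should confirm their charges from the isotope spacing, record the mass errors and use fragmentation if the residue order needs verification.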